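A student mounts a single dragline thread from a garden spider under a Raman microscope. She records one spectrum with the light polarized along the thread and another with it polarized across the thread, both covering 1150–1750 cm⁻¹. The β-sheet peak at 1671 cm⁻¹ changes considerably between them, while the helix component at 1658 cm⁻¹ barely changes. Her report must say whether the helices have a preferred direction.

**1. Does the unchanged helix component establish random orientation?**

No. Define P = (I∥ − I⊥)/(I∥ + I⊥). In amide I, perfectly axial α-helices give about +0.7 and axial 3₁-helices about −0.7. Both scatter near 1658 cm⁻¹, so a thread containing comparable contributions can give zero despite good alignment.

**2. What else should she measure?**

She needs the helical bands at 1266, 1241 and 1416 cm⁻¹. Amide III cancels at a different composition, so it can expose alignment that amide I hides. She should fit both spectra together with shared peak positions, widths and shapes, preserve their relative intensities, and calculate P from the heights. Replicates and refits from altered starting values supply the uncertainty.

**3. How should she word her conclusion?**

If 1266 and 1416 cm⁻¹ are clearly polarized, she should report oriented helices, probably of both types. A positive P at 1241 cm⁻¹ alone is insufficient, because aligned β-sheets also produce it. "Consistent with random" requires every helical band to be near zero with small uncertainty. Anything in between is inconclusive.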